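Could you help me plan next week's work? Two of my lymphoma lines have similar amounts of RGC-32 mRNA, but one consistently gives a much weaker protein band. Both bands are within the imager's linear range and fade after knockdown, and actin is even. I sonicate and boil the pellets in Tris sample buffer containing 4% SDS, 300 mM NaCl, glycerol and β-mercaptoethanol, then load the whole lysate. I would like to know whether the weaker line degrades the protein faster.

You can go straight to turnover experiments. Extraction would come first if the band were weak or missing in SDS buffer without added salt, which can underreport RGC-32. Your recipe already has 300 mM NaCl, and it gives you a specific band that you can measure in both lines.

1. Treat exponentially growing cultures with MG132 or vehicle for a few hours, and harvest in your present buffer.
2. In parallel, add cycloheximide and collect samples at zero and several later times, ending before viability falls.
3. Probe for MYC as well. It should rise with MG132 and fall quickly during the chase.
4. Quantify unsaturated bands against a loading control, express each chase relative to its own starting point, and repeat with independent cultures.

Faster decay in the weaker line, together with accumulation under MG132, would support increased proteasomal degradation. If its protein is stable and does not build up, reduced translation becomes the better explanation. You would need a direct assay, such as metabolic labeling, to measure synthesis.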